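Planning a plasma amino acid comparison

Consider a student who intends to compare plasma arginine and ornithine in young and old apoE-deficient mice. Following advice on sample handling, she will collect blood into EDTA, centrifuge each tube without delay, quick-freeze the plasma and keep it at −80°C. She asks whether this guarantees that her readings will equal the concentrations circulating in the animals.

She should expect the procedure to prevent gross distortion, though it cannot guarantee that no arginine is lost. Its value is clearest beside the convenient alternative of gathering tubes on ice and spinning them together. Some mouse samples kept that way for roughly two hours contain less than 20 µM arginine and more than 150 µM ornithine. Promptly prepared plasma from fasted mice of her strain averages about 70–115 µM and 60–85 µM, respectively. The delay is the likely explanation, with plasma arginase the probable agent.

The recommendation applies to the procedure as a whole. She should not assume that EDTA alone, or freezing alone, would make a late spin harmless.

Should her schedule ever force a delay, she must first divide blood from several young and several old mice. One portion is spun immediately and the other after the longest wait on ice. Each plasma is quick-frozen on separation, hemolysis is noted, and all are assayed together. The delay is acceptable only if the change within each pair is small relative to the age difference sought. Otherwise, she should follow her plan exactly as written.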